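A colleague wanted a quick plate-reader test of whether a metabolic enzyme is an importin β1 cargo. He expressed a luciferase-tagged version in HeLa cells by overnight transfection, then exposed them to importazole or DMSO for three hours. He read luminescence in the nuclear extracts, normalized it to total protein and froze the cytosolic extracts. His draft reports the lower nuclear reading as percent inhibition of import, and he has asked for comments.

Comparing nuclear readings is the standard shortcut, but it counts every missing molecule as one denied entry. Importazole can cut the cell's supply of a transiently expressed protein in three hours, and normalizing to bulk protein will not correct for that.

The essential addition is a non-nuclear protein carrying the same luciferase and promoter. He should run both constructs with drug and DMSO, verify the separation with lamin and GAPDH, and read both fractions. The control's cytosolic drop will estimate how much signal is lost regardless of transport.

He should then divide the share of nuclear signal his enzyme retains by the share of cytosolic signal it retains. His claim is supported if this falls below one in at least three independent runs, with nuclear readings clearly above the control's and no similar nuclear fall in that control. A modest cytosolic decrease would not refute it.

Not every laboratory finds this depletion, and two fusions may turn over differently. He should therefore also measure each in unfractionated lysate under both treatments.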